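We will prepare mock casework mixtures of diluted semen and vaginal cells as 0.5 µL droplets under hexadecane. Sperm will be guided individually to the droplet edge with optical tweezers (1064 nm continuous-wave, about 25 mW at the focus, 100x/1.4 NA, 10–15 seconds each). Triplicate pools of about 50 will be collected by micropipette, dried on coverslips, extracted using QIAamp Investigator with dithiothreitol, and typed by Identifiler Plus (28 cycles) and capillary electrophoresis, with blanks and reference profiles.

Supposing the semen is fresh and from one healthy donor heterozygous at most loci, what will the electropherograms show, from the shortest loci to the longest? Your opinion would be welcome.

I'll start with the amount of template. Fifty sperm at about 3 pg each contain 150 pg of DNA. If extraction recovers roughly half to three quarters, I have 75–110 pg, well below the usual 1 ng input but around the level where Identifiler Plus can still give full or nearly full profiles. Each sperm is haploid, but a pool of 50 carries about 25 copies of each heterozygous allele, give or take three or four. After extraction, roughly 12–19 remain, enough for both alleles usually to appear. That margin depends on amplifying essentially the whole extract, since using a fifth would leave only about three copies.

Could the laser fragment the DNA? The focus is intense, at several megawatts per square centimetre, but DNA and water absorb weakly at 1064 nm. Heating in water is roughly 1–2 °C per 100 mW, so I expect less than a degree here. Multiphoton absorption is inefficient with a continuous beam, although some oxidative damage is possible. To halve the signal from a 350-base amplicon would take about one blocking lesion per 500 bases, meaning millions per sperm. That is implausible after 10–15 seconds in a trap that sperm can generally survive.

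I also wonder about female DNA travelling with the collected liquid. One stray diploid cell would add about 6 pg against 150 pg, mostly below detection at this input. Substantial free DNA could add minor peaks, which the reference profiles would identify.

I therefore expect full or nearly full profiles matching the semen donor from the shortest loci to the longest, provided the extract is concentrated into the reaction. Peaks should be modest, roughly a hundred to several hundred RFU depending on the instrument, with some heterozygote imbalance and occasional dropout. The longest loci may be somewhat lower, but I would not expect a steep degradation slope.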